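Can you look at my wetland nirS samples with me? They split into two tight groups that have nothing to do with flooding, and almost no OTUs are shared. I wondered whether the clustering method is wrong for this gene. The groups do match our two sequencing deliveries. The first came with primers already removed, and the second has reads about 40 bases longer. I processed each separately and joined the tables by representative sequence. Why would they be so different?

Almost certainly the second delivery still has its primers, which would explain the extra 40 bases. Joining by exact sequence then makes identical organisms look different, so your clustering method is probably fine.

1. Look for the forward primer at the start of the second delivery's reads to confirm.
2. Remove both primers from that delivery with cutadapt, allowing for degenerate bases, and check that both batches cover the same region and orientation.
3. Filter identically, pool the reads and cluster once, because separate clustering can pick different representatives. Alternatively, denoise each run with DADA2 and merge the tables.

Shared OTUs should then reappear. If the split persists, ask the provider whether primers or PCR conditions differed, and include delivery as a factor when testing flooding.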